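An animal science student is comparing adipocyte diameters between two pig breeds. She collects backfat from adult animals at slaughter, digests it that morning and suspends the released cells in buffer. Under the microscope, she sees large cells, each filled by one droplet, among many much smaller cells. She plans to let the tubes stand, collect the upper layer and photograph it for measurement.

Question 1. When can collecting only the upper layer miss the adipocytes?

Answer. This happens with some adipocytes differentiated in culture, such as six-day OP9 cells, which can pellet. Cultures therefore need both fractions checked.

Question 2. Does that concern apply to her samples?

Answer. No. Hers are mature cells taken directly from tissue, and their lipid content far exceeds the roughly 40% by volume needed to float.

Question 3. How should she proceed?

Answer. She should follow her plan, letting the cells rise, collecting and gently washing the layer, and measuring intact cells.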